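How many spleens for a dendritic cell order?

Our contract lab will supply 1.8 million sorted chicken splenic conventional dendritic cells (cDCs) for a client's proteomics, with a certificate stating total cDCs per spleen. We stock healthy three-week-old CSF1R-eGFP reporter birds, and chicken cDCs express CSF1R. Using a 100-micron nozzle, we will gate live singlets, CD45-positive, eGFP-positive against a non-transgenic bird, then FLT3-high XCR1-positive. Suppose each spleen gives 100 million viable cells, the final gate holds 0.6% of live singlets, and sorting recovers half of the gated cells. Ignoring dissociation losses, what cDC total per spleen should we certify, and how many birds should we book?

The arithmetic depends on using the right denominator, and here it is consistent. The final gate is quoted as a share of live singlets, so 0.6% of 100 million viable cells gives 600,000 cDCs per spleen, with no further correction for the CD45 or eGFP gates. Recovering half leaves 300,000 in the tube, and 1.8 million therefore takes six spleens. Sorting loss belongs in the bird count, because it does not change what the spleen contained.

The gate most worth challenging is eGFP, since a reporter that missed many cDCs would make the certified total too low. What if some cDCs made the receptor but left the transgene switched off? They would overlap the non-transgenic control and be discarded before FLT3 or XCR1 was examined. The sorted cells would still look pure, so nothing would alert you. Transgenes need not mirror their native genes, and this gate buys little in return, because high FLT3 with XCR1 already excludes macrophages.

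That argues for dropping it, but does not say how many cells it costs. Only experimental measurement in this reporter line supplies that figure, which tends to be around one cDC in five in young birds. The estimate is thinly supported, and analysing one file with and without the gate would give your own. Dividing 600,000 by 0.8 gives 750,000 per spleen. Half of that is 375,000, so the order takes 4.8 spleens.

Count and sort live, CD45-positive, FLT3-high XCR1-positive singlets whatever their eGFP signal. Certify the number you measure, expecting roughly 750,000 per spleen. Book five birds, with a sixth in reserve in case the yield runs low.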